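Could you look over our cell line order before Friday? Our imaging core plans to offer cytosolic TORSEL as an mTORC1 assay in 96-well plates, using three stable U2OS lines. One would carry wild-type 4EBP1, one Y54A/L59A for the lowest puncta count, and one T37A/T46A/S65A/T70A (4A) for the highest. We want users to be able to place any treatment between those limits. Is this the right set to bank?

Replace the third line. In U2OS cells, Torin1 drives 4A puncta above their untreated level, so your users could get readings beyond the supposed upper limit.

1. Build the high control by substituting alanine for each serine and threonine in 4EBP1, including the four already changed in 4A. This yields constant puncta with no Torin1 response.
2. Keep Y54A/L59A as the low control. It is defective in eIF4E binding and stays free of puncta even under Torin1.
3. Test transient transfections before making lines, because laboratories disagree about how 4A behaves. Expose wild type, 4A and the new mutant to vehicle or 50 nM Torin1 for 12 hours. Within one fluorescence window, measure puncta per cell and the percentage of cells with over ten.
4. Tell users who bring their own 4A not to treat it as a maximum or exclude hits with it unless, both treated and untreated, it matches a responsive wild type under Torin1.

Bank wild type, Y54A/L59A and the complete serine/threonine mutant.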